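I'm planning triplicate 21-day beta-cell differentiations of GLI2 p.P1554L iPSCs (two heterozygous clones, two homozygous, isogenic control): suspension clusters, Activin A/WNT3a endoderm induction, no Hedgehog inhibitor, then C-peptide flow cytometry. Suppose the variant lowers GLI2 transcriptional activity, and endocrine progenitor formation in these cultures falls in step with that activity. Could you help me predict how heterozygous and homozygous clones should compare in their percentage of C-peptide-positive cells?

A cell in these clusters must survive aggregation, become endoderm, adopt pancreatic identity and pass through an endocrine progenitor state before it makes C-peptide. With one variant allele it should have intermediate GLI2 activity, and with two it should have the least. Under the stated assumption, its chance of becoming an endocrine progenitor follows the same order.

One concern is that, without a Hedgehog inhibitor, the cell remains exposed to its neighbours' Hedgehog ligands between medium changes. Because strong Hedgehog signalling opposes early pancreatic specification, weaker GLI2 might help at that stage. However, this benefit would have to outweigh the later deficit, and the premise already says that progenitor formation in these cultures falls with activity. Omitting the inhibitor also avoids suppressing the pathway in all genotypes and narrowing their differences.

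A second concern is whether the cell reaches the cytometer. Variant clusters might grow poorly or shed cells during induction, and final dissociation can lose fragile cells. Uniform losses would reduce yield without changing the percentage. Erasing a twofold deficit would require roughly twofold preferential recovery of C-peptide-positive cells in the variant cultures, and nothing given suggests that. Secretion during handling is also unlikely to matter, since brief washes release only a small part of the stored C-peptide. Viable cell counts alongside the percentages would reveal any severe attrition.

The expected order at day 21 is therefore isogenic control highest, heterozygous clones intermediate and homozygous clones lowest. If the alleles contribute additively and progenitors mature with similar efficiency, heterozygotes should lie roughly midway. As an illustration only, a variant retaining 40% activity and a control yielding 30% positive cells would give about 21% in heterozygotes and 12% in homozygotes. The ranking is more secure than the spacing, which depends on how much activity the variant retains.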